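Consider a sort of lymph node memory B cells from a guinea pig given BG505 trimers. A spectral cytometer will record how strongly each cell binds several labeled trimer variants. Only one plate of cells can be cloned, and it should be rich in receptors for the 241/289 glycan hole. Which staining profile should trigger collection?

Staining falls whenever a mutation disrupts binding, so one dim probe pools every affected epitope. In neutralization assays, P291S stops some guinea pig C3/V4 antibodies, S241N stops some fusion-peptide antibodies, and T465N and 357–360 changes each impair multiple classes. Probes may share these overlaps.

It follows that specificity must come from intersecting results. Label the three knock-ins separately, alongside parent, N339A and 357–360 trimers. Hole antibodies tolerate most C3/V4 changes, so collect parent-bright, S241N-dim cells that retain both C3 probes, and verify this gate by imaging the cloned antibodies on trimer.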